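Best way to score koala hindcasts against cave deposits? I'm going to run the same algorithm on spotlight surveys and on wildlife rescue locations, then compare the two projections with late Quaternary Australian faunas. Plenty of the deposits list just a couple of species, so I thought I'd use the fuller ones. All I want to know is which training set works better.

Keep the sparse deposits in your first run. Dropping them lowers AUC, specificity and the true skill statistic in hartebeest hindcasts tested on Holocene African faunas, while gaps between training datasets persist. Whether koalas and older deposits behave alike is unsettled, so allow for a decline.

After scoring everything, rescore the same predictions with minimums of two species, three, and onward to about five to ten. Show all the results together, including koala prevalence, which can inflate precision as it rises. Go with the training set that wins consistently within cutoffs.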